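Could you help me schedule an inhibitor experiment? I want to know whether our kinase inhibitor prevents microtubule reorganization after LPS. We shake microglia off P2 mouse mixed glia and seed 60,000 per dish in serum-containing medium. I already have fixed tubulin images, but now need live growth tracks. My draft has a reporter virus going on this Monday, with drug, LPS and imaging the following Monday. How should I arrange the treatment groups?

First, move imaging to Wednesday and deliver your eGFP plus-tip reporter with single-stranded AAV-DJ under CBh. This ordinary capsid expresses in such cultures within two days. Waiting a week would push your drug comparison beyond the four days after plating in which you should finish.

On Monday, seed onto collagen IV-coated glass in DMEM, 10% FBS and 10 ng/mL CSF-1. Give each dish 5 × 10^4 vector genomes per cell, which is 3 µL of a 10^12 genomes/mL stock. The resulting faint, uniform signal suits tracking.

On Wednesday, run vehicle and inhibitor, each with and without LPS. Record five-minute movies at baseline, at one hour for growth direction, and at four hours for track number. Repeat with independent cultures, and test whether the drug shrinks the LPS response.

Success varies between laboratories, so first confirm trackable comets and an LPS response in spare dishes. Virus alone should leave Nos2, Ptgs2 and Il1b at untreated levels, but verify that by qPCR, because prior activation would confound your inhibitor result.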